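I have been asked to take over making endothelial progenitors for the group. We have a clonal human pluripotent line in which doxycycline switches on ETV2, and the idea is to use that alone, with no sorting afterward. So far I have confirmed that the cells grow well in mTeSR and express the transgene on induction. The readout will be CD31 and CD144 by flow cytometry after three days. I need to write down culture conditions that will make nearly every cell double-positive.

My biggest decision is the medium that carries the doxycycline. Advanced DMEM/F12, familiar from mesoderm protocols, could leave me with only about a third of the cells double-positive. Staying in mTeSR should do better but still fall short. I want plain DMEM/F12 without serum, growth factors or insulin. Insulin lowers purity, and it is already in Advanced DMEM/F12, ITS and standard B-27. It cannot be the whole explanation, since mTeSR contains it too.

Cell numbers drop in plain medium, so I must start crowded. I will seed 2 million single cells per Matrigel-coated well of a six-well plate in mTeSR with 10 µM Y-27632. After 24 hours, with the monolayer nearly confluent, I will rinse and add plain DMEM/F12 with 1 µg/mL doxycycline, renew it daily, and harvest with Accutase at 72 hours.

I expect over 95% double-positive cells, but fewer cells than I plated. These conditions rest on very few lines, so I will try 1, 2 and 3 million per well in three independent runs before setting acceptance limits.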